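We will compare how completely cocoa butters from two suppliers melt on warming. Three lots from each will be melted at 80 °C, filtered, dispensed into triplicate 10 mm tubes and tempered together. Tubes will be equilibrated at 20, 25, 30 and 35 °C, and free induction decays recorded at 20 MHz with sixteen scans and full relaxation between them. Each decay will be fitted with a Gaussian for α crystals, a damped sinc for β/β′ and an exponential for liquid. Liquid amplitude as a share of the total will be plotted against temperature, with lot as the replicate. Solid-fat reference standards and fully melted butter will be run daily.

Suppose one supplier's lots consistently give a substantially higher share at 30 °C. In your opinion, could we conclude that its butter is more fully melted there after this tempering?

The decay distinguishes protons by mobility. Those in fat crystals lose their signal within tens of microseconds, whereas those in liquid fat persist far longer. The question is whether anything other than melted fat could enlarge the slow component, or whether some solid signal could be missed for one supplier.

Water would contribute a slow signal, but filtered cocoa butter normally holds far too little to explain a substantial difference. Different triglyceride compositions change hydrogen content per gram only slightly. Crystals and liquid recover their magnetisation at different rates, which could bias their shares, but full relaxation between scans removes that concern. Taking a ratio within each decay also largely cancels differences in tube filling and receiver gain.

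The fit deserves closer attention. The Gaussian and damped sinc may trade amplitude, so their separate values would be uncertain evidence of particular crystal forms. The proposed conclusion, however, needs only their sum, and both decay much faster than the liquid. Receiver dead time requires some extrapolation of the solid signal, but allowing for both crystal shapes limits the bias from differing polymorphs. Any remaining error is unlikely to mimic a large, consistent gap. Daily solid standards check the instrument response, and fully melted butter shows whether the fit invents solid where none exists.

The butters might also respond differently to tempering, leaving one with less stable crystals or incomplete crystallisation. That would produce a real difference in liquid content, and the conclusion is expressly limited to this treatment. Melting at 80 °C erases earlier crystal history, and tempering the tubes together gives both suppliers the same new history.

Yes, the reading is justified, and the work should go ahead as planned. With equally melted butters, there is little reason to expect a substantial separation that follows supplier across lots. Confidence is high that the lots with the greater liquid share are more fully melted at 30 °C after this tempering.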